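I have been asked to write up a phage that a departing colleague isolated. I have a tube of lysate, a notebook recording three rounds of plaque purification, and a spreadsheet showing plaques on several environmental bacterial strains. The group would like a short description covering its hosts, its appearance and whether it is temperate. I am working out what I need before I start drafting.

Every sentence I am about to write assumes that this tube holds one phage, and the notebook cannot establish that. Unrelated phages can remain together after three picks. Perhaps particles stick together, or the propagation host releases a prophage. Neither the cause nor the frequency is settled, so I have to test this stock. If it is mixed, the spreadsheet pools both members' hosts, and a lytic member could hide the other's lysogeny.

First I'll confirm that this is the lysate used for the spreadsheet and ask whether anyone has verified it. If they have, I needn't repeat the work.

Otherwise, I'll sequence it and assemble de novo. I must look at every contig with good coverage, however tidy the first genome seems. Reads spanning odd regions will help exclude assembly errors, and mixed bases will warn me of close relatives merged together.

I also need electron micrographs of many intact particles. I'll plot capsid and tail measurements before taking any mean, and measure entire tails so that contracted sheaths don't create a false second group.

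Should I get two genomes and two shapes, I'll locate both tape measure genes. Longer genes go with longer tails, so gene A divided by gene B should be near tail A divided by tail B. I'll treat that pairing as tentative and skip it if tails are absent or their difference is not clearly larger than my scatter.

Then I'll run genome-specific PCR on plaques from every susceptible strain, with uninfected lawn controls. For a mixture, I'll attempt separation on different hosts, verify the products and redo the phenotypes. The host names need checking too, as partial 16S reads may not settle genus.

If genome, particles and plaques all point to one phage, I can describe it, accepting that a rare contaminant might be missed. Meanwhile, my draft will describe a plaque-purified lysate of unconfirmed purity.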